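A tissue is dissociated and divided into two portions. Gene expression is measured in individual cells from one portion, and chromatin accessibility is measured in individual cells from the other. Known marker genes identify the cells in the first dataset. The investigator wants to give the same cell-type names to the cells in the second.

Since no cell has both measurements, transfer depends on aligning them. In loss = alignment objective + λ × RNA-label cross-entropy, the added term scores only RNA cells, so reducing it need not place ATAC cells better. In practice it rarely helps, and it tends to hurt GLUE even on shared types. Therefore set λ = 0, integrate, and let each ATAC cell's 30 nearest RNA neighbors vote. Exceptions depend on the method, so raise λ only when balanced accuracy on independently labeled ATAC cells from held-out donors improves beyond seed variation.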